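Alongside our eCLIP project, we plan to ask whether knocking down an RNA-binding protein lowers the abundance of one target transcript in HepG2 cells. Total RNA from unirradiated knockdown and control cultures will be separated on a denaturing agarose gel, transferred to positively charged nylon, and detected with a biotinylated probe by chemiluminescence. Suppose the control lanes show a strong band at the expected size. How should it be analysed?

**Interpretation.** The band will be read as target transcript. Signal from unirradiated cells needs attention in eCLIP, where nitrocellulose is expected to hold protein with its crosslinked RNA and let other RNA through. There, some products give roughly a tenth of the crosslinked signal without UV, so a matched non-crosslinked lane is needed to interpret the image.

This experiment is a northern blot on charged nylon, which is meant to retain purified RNA. Detection does not depend on any protein having been crosslinked in the cells, and a strong band from unirradiated cultures is the intended result. No comparison of UV treatments or membrane products is required.

**Measurement.** We will quantify the band in an unsaturated exposure and subtract the local background. Each value will be divided by the signal for a stable reference transcript in the same lane.

**Comparison.** For each independent replicate, we will divide the normalized knockdown value by its matched control. We will summarize these ratios on a log scale and report the mean, with its confidence interval, as the change in transcript abundance.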